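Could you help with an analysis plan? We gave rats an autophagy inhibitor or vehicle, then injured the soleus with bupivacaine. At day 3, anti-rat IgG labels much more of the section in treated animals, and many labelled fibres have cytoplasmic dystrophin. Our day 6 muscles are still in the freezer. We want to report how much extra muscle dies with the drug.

First establish whether those fibres died, since both signals can appear in fibres that apparently recover. Working blind, classify labelled fibres as leaky when their size and outline are normal, their nuclei are peripheral and no infiltrate surrounds them. Keep these out of your death count, reserving that for labelled fibres with infiltrate.

Next, cut the day 6 blocks. Full-sized, IgG-negative fibres with peripheral nuclei in that region support survival, whereas small, centrally nucleated fibres expressing embryonic myosin indicate replacement. The mouse evidence is slim, so let this comparison decide for your rats.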